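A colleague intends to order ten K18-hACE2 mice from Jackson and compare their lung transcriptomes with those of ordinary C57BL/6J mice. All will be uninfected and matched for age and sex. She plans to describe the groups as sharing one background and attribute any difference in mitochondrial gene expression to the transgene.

Lung reads reflect all the alleles a mouse inherits, including those its label omits. K18-hACE2 mice from Jackson can carry intact Nnt, a mitochondrial redox gene partly deleted in her controls, so a background difference could look like a transgene effect.

How often purchased mice carry it is unknown. She should type ear DNA from each by a PCR that resolves both alleles, with known deleted and intact controls. If genotype varies within the transgenic group, she should model it as a covariate. If all ten are carriers, she should report it as confounded with the transgene.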